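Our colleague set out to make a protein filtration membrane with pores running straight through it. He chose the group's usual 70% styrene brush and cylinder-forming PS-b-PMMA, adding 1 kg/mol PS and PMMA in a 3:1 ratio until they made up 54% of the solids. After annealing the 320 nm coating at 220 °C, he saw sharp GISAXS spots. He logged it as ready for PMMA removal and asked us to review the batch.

Recheck the cylinder direction before etching, because this much short homopolymer probably makes the channels run sideways. The brush is neutral for neat cylinders. Short chains are thought to seek the substrate, favoring horizontal cylinders that cover the brush with PS and its homopolymer.

Sharp spots alone establish only order. Track the primary peak q* from low additive loadings; a dominant in-plane peak near 0.866q* indicates lying cylinders. Evidence is limited, so verify with a cross section. If slits would serve, try a PMMA-rich lamellar blend, which should mostly stand on this brush.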